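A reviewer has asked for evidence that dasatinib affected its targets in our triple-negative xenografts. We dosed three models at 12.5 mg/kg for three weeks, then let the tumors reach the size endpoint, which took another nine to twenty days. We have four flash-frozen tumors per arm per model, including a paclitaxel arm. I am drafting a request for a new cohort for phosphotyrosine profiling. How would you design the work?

What stands out is the three weeks of repeated dosing before the gap. After such a course, target phosphorylation can remain low for roughly one to three weeks despite the short plasma half-life. Your endpoint tumors probably still carry that footprint, even though they grew, so profile them before requesting animals.

Tag the digests isobarically, immunoprecipitate phosphotyrosine peptides, and follow with metal affinity enrichment. Scale the channels by their supernatant medians, as scaling on enriched peptides may cancel the effect. Express every site as a log2 ratio to its own model's vehicle mean, then test across models with Benjamini–Hochberg adjustment and verify that all three agree.

Expect Src family kinases to drop alongside annexin, delta-catenin and protein kinase C delta. DDR1 and ephrin receptors should follow, while paclitaxel should produce a different pattern. Check that tumor size, protein abundance and immune content do not account for it.

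Persistence has little published support, so report your own estimates. Claiming continued direct inhibition would take tumor drug measurements and timed harvests.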